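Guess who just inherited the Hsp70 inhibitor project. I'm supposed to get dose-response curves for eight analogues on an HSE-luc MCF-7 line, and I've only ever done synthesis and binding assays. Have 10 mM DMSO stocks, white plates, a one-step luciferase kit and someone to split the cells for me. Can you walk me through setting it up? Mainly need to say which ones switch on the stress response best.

Seed 10,000 cells in 100 µL per well in sterile, culture-treated white 96-well plates, filling edge wells with PBS.

Next day, make eight threefold dilutions in DMSO, starting at 10 mM. Dilute each 1:100 into medium and add 100 µL to triplicate wells (50 µM top, 0.5% DMSO). Include DMSO-only, cell-free and positive controls (1 µM 17-AAG) on every plate.

Incubate for 16 hours, ideally piloting 6 hours too. Equilibrate to room temperature, remove 100 µL, add 100 µL reagent, shake, and read after ten minutes.

Plot background-subtracted fold induction over DMSO across three separate runs. Rank by peak induction and the concentration giving threefold induction, since bell-shaped curves make EC50s unreliable. Run a matching viability plate.

Firefly luciferase relies on Hsp70 to fold, so a strong inhibitor could look like a weak inducer. Check whether the same doses dim constitutively expressed firefly, and confirm leaders and any that do by HSPA1A qPCR.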